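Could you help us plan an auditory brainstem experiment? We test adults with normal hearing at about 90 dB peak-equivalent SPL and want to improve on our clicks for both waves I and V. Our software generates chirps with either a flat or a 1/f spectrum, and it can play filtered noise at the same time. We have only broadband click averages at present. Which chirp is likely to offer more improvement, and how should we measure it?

A loud stimulus evokes basal activity through both its high frequencies and its low ones. Clicks deliver these drives together, whereas chirps stagger them, which probably explains why chirps shrink basal contributions while realigning the cochlea. A 1/f tilt worsens that loss without improving the percentage gain at the apex. Expect the flat chirp to give substantial wave-V benefit and some wave-I benefit. Expect the 1/f chirp to give modest wave-V benefit and little or none for wave I.

Shifting click responses would miss the loss, so record the actual chirps, each paired with a click of equal magnitude spectrum and energy. Present everything in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses to isolate bands, align each click–chirp pair, and integrate absolute amplitude over roughly 2–5 ms for wave I and 5–9 ms for wave V. Compute 100 × (chirp − click)/click and bootstrap over participants. Negative basal values mean more than synchronization is happening. These expectations rest on limited evidence, so let your bands decide.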